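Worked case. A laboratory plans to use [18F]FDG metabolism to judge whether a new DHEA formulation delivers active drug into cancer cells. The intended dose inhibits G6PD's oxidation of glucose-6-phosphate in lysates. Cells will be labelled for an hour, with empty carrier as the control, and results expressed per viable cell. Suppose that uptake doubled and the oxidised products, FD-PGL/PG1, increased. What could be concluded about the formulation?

Unequal cell survival is the obvious objection, but expressing results per viable cell accounts for it. The weaker link is the use of a surrogate substrate to report inhibition of the real one. A surrogate may respond differently to an inhibited enzyme, and its products also reflect entry and clearance. With FDG as surrogate, successful delivery could look like failure, and a good formulation be discarded.

The result would show neither failed inhibition nor increased native glucose flux. DHEA itself can produce this pattern, as can G6PDi-1, although G6PD knockdown decreases FD-PGL/PG1 and H6PD knockdown hardly alters it. The explanation remains tentative, and mixed findings elsewhere make local validation necessary.

First establish what free DHEA does in these cells. Assay lysates with and without it on each substrate, FDG-6-phosphate and glucose-6-phosphate, at 30 mM with 0.6 mM NADP+. Before treating the peak as a G6PD product, knock down the two enzymes separately and confirm that losing G6PD lowers it.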